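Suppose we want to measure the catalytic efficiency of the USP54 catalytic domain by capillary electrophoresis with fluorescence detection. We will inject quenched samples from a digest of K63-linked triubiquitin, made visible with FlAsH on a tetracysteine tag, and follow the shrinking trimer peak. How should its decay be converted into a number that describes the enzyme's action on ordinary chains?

Well below substrate saturation, the intact fraction follows f(t) = exp(−kEt), where E is enzyme concentration and k is catalytic efficiency. The detector sees only labeled molecules, so the fitted decay constant is

k(obs) = r × k(native) × E,

where r is the efficiency on labeled chains relative to native ones. Simply dividing by E assumes that r equals one. For this domain, FlAsH labeling slows cleavage, perhaps by an effect of the attached dye, so the answer comes out low. Doubling E speeds the decay but leaves r in place. An enzyme titration therefore cannot separate r from k(native).

To separate them, hold E fixed and vary the substrate. Digest native, tag-only and labeled trimers in one buffer, each at 3 µM with 300 nM enzyme, and follow them by Coomassie staining. Tag-only against native isolates the tag's effect, while labeled against tag-only isolates the labeling.

If the FlAsH trimer is slower, substitute a purified trimer with TAMRA–maleimide on a lone C-terminal cysteine of its proximal ubiquitin. This is cleavable, but has its own r and needs the same test. Take a labeled chain to the capillary once it keeps pace with native.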